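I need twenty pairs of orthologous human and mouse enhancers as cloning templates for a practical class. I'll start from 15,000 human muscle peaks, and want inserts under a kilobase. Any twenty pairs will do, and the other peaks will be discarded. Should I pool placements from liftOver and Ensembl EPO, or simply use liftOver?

Relying on one search means losing whatever its filters exclude. That distorts a result when the unmatched items are counted or studied. Between human and mouse, liftOver misses many regions that an independent alignment finds, so both must fail before you call a peak non-alignable.

It will miss some of yours too, but you're making no claim about the discards, and any twenty successes serve equally well. You should have thousands to choose from, and adding EPO would only enlarge that surplus. Simply use liftOver, pick twenty cleanly mapped pairs of the right length, and design your primers.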